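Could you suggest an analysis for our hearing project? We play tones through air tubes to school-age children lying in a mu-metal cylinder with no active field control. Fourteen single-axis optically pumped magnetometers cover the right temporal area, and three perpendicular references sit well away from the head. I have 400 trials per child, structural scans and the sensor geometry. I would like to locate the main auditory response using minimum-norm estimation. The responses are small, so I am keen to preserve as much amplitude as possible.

Plan to include first-order homogeneous field correction (HFC), even though it may cost about half your sensor amplitude. Reference regression can leave enough interference in such a cylinder to pull a source maximum away from its generator. HFC subtracts uniform fields, which brain fields partly resemble over a small patch, but the noise may fall much further than the response. Let signal-to-noise ratio (SNR) decide.

1. Notch out the mains and band-pass to suit your response, for example at 3–150 Hz. Drop bad channels now, or HFC will spread their noise.

2. Regress the three references out of every scalp channel.

3. Put the unit orientations of the n remaining sensors into an n × 3 matrix N. Multiply the data by M = I − N pinv(N). Stay at first order, since second order uses eight dimensions instead of three.

4. Replace the lead field L with ML, so that the inverse allows for the attenuation.

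5. Epoch, estimate covariances, and whiten and invert at rank n − 3.

6. Rerun the same channels and trials without HFC.

7. Fix a peak window and a prestimulus baseline. For both versions, compute SNR = |peak mean − baseline mean| / baseline standard deviation at sensors and sources. Retain HFC if SNR rises across children and the maximum is plausibly near auditory cortex. Ideally, report SNR from trials that played no part in this choice.

8. Map each cortical location's lead-field norm, and distrust effects where it is low, especially at the array's rim.

The evidence is limited to one system, so your comparison matters. HFC can hurt if little interference remains, or if nearly parallel sensors see only one lobe of the field. For an auditory lead field l, check that the retained signal fraction ‖Ml‖/‖l‖ exceeds the retained fraction of baseline noise. Retest if you adopt a beamformer, which may gain nothing.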